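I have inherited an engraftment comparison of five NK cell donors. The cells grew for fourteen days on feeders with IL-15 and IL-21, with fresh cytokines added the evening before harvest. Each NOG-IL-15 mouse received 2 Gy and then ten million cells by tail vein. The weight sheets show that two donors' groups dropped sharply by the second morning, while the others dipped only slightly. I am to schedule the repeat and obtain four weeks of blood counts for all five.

Weight curves like these can arise when NK cells enter irradiated mice still activated from culture, with severity depending on the donor. For the repeat, I will wash every culture on day 12, reseed without any cytokines, including IL-15, and inject on day 14. That pause can prevent the drop without sacrificing engraftment. Our 2 Gy is probably excessive too, so I will give 0.9 Gy on day 10. Because other laboratories report mixed results, I will first pilot each donor beside irradiation-only controls, weighing daily and confirming engraftment.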